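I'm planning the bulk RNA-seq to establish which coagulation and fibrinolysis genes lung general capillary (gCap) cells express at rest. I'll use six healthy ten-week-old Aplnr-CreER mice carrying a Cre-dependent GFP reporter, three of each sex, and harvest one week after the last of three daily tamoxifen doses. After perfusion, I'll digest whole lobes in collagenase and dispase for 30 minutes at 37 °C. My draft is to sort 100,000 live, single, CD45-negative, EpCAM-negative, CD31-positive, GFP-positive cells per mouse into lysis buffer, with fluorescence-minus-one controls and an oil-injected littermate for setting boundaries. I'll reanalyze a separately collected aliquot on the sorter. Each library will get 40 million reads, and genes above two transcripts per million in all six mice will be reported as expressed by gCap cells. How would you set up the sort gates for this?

Your controls should place the fluorescence boundaries well. The minus-one samples handle spectral spread, and the oil-injected littermate reveals autofluorescence and leaky recombination. Perfusion, scatter and the negative gates remove most blood and epithelial cells, while free platelets, although CD31-positive, should fail on size and GFP.

CD31 is shared across the endothelium, though, which leaves GFP alone to distinguish gCap cells from aerocytes, arteries, veins and lymphatics. Does it? Aplnr separates gCap cells from aerocytes well, and little conversion between them should occur in one healthy week. But being specific among capillaries does not make it specific across whole lobes. Aplnr can also be expressed in venous and systemic microvascular endothelium, and even weak expression can switch a reporter fully and permanently on. Nothing you describe shows where your dosing produces label. A labeled venous cell would pass every gate, however bright you set the GFP cutoff, and count as pure on reanalysis.

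For your genes, a few such cells are enough. Larger vessels are rich in transcripts such as Vwf. If they supply one percent of the RNA and express a gene at 500 transcripts per million, your library shows five, above your threshold even if gCap cells make none. The same labeling would recur in all six mice, and deep sequencing would only measure it more precisely. You could reproducibly credit capillaries with the hemostatic genes of veins.

I don't know how much such labeling you have, but I wouldn't let GFP alone define these cells. Gate on scatter, singlets, live cells, CD45 and EpCAM negativity, and CD31 and GFP positivity, then exclude cells positive for VCAM1, which is enriched on larger vessels. Before the six harvests, use one identically dosed mouse to check in sections whether VCAM1 marks any GFP-positive noncapillary vessels, and in a digested lobe whether its staining survives dispase. Because that gate will remain imperfect, confirm weak or vessel-associated hits by in situ hybridization with a gCap marker before reporting them as gCap genes.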